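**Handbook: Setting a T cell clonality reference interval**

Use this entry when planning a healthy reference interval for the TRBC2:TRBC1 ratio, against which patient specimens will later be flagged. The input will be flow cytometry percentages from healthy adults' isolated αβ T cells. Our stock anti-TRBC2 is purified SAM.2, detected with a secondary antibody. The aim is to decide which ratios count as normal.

1. Co-stain TRBC1 and TRBC2 on several healthy donors. Indirect SAM.2 scores fewer positives than JX1.1, which could lower the interval, but results differ between labs.
2. Require two distinct clusters with few double negatives or double positives. Otherwise compare clones, because normalizing to single positives leaves the ratio unchanged.
3. Validate on patient material too, where the clone ranking is unestablished. Retain both antibodies, since TRBC1 alone sometimes shows spurious dim subsets.
4. Set the interval only with the validated dual stain, as every later flag depends on it.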